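# Look for hollow green cells before counting them as live

In ethanol-treated staphylococcal biofilms stained with SYTO 9 and propidium iodide (PI), many cells appear as hollow green rings that stay green even after a day refrigerated in PI. At widefield resolution they can be hard to distinguish from filled cells, and counting green as live lumps the two together.

Image at a resolution that separates rim from interior, preferably by structured illumination microscopy. Your best bet is that rings are damaged cells that inflate apparent survival. The likely reason is that they have lost their nucleic acids, leaving PI nothing to bind, while SYTO 9 binds something else near the membrane. Some could instead be living cells that stain poorly inside.

Results differ between labs, so anyone estimating survival with these dyes should check by imaging untreated, treated and ethanol-killed cells at high resolution and plating matched samples. Rings that rise as colony counts fall point to damage, whereas frequent rings in healthy samples call for titrating SYTO 9 before scoring.

Where rings track killing, try this correction first.

1. Stain with about 5 µM SYTO 9 and 30 µM PI, and view the channels separately.
2. Count green interiors without PI as intact (I), red interiors with or without green rims as damaged (R), and hollow rings as presumed damaged (H).
3. Calculate the intact fraction as I/(I+R+H) for each treatment. Counting damaged rings as live inflates it by a factor of 1+H/I, which is twofold if half the green-only cells are hollow.

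A workable way to examine rings further is to image the same cells after adding DAPI, then PI, then SYTO 9. Hollow cells appear only at the last step. In a separate sample, adding the membrane dye FM 1-43 before SYTO 9 helps locate the rim.

With widefield images alone, check against colony counts, since extracellular nucleic acids can give intact cells a red shell. If staining does not understate survival, try reporting green as an upper limit on survival and red as a lower limit on damage.

The rings occur in day-old Staphylococcus aureus ATCC 6538P biofilms on glass after 30 seconds in 70% ethanol. Check other species, treatments, biofilm ages and dye concentrations before assuming that rings are present or absent. Ordinary staining remains useful for detecting substantial antimicrobial activity, and needs no ring correction where adequate resolution shows none.

By default, inspect green cells at high resolution, count rings separately, and base survival claims on colony counts or another independent viability assay, especially when you cannot resolve rings.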